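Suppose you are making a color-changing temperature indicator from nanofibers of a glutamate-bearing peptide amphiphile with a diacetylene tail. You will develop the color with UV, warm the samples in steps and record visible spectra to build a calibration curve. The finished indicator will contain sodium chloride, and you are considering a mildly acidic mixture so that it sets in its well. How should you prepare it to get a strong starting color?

**1. At what pH should you start, and why?**

Start at pH 7, adjusting every component before mixing. The color comes from polymerized diacetylene, so the preparation has to favor that reaction. Acid often gels negatively charged amphiphiles, which makes it tempting, but a sample that sets well has not necessarily reacted well. At least one glutamate-bearing diacetylene amphiphile polymerizes strongly in water at pH 7, clearly less at pH 5 and hardly at all at pH 9. Its irradiated composites with cross-linked PEG are also only about half as stiff at pH 5 as at pH 7.

**2. How do you find out what suits your own peptide and salt?**

Compare them directly, since the best pH could depend on sequence and some close relatives barely react even at pH 7.

- Prepare salt-free 5 mM samples at pH 5, 7 and 9, and a fourth at pH 7 with your sodium chloride.
- Record each spectrum, give each sample 15 minutes of identical UV, and record it again.
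- Integrate absorbance from 400 to 700 nm, and subtract the starting integral from the final one.
- If any sample is cloudy, dilute them all equally and repeat.

If salt-free pH 7 gains most, keep it and try adding the salt after irradiation. If another condition gives a clear gain at least as large, you can use that one.

**3. What else must be settled before calibration?**

Settle the order of handling. Salt-free solutions of such a peptide are said to become difficult to pipette after UV, so mix and dispense them first. If the indicator must also be a firm gel, measure its modulus before and after UV in the real matrix, because color alone cannot choose the stiffest formulation. For this indicator, dispense and irradiate at pH 7 without salt unless another sample matches or beats that gain, and calibrate in the final salt-containing mixture.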